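A fluorescent tension sensor is meant to report pulling forces inside tissue, its glow lasting longer under load. A version missing one anchor should define zero force. Yet it can read longer than the intact sensor, possibly because truncation alters its shape, and subtraction then implies negative tension.

Behavioural work has a similar difficulty. Mice lacking a light-sensitive protein serve as controls when light is used to manipulate neurons. Flashes during a maze test can abolish even their preference for an unfamiliar arm, perhaps by distraction, leaving no deficit to detect. In both cases, removing the intended activity leaves a control that still moves the measurement.

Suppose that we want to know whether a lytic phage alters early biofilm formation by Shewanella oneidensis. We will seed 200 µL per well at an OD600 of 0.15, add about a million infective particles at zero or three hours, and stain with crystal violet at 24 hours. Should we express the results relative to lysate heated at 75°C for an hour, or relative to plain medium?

Heated lysate corresponds to the anchorless sensor and the illuminated control mouse. It lacks infectivity, but still delivers material to the cells. If that raises staining, stimulation by live phage will shrink on paper, and may even appear as removal, much as the sensor's tension turns negative. Unlike zero force, however, the untreated state here is easy to measure.

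Choose plain medium, because heat-inactivated stock can itself increase this organism's biofilm. The cause is unknown and reports conflict, so the effect must be checked locally. At each addition time, give separate wells 10 µL of live stock (P), identically diluted heated stock (H) or medium (U). Using blank-corrected means from each experiment, report 100 × (P − U)/U for the live stock and, separately, 100 × (H − U)/U for the heated stock.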